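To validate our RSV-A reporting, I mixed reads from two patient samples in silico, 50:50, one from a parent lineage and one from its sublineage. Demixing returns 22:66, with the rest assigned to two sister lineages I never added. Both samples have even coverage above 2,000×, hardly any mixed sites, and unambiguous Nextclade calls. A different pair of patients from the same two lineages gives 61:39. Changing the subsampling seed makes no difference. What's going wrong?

Most likely, your patients' viruses don't match their lineage barcodes exactly. Nextclade can confidently place a genome with extra or missing defining mutations, whereas a demixer with one barcode per lineage explains it as a blend of lineages. That would account for both the phantom sisters and the difference between pairs. More depth won't fix this bias, and reseeding or bootstrapping won't reveal it.

Demix each of the four samples alone, then work through these causes:

1. If a pure sample splits, suspect the barcodes. A first parent sample returning roughly 44% parent, 32% sublineage and 24% sisters would explain your result entirely. Compare each consensus with the barcodes to find shared mutations and reversions. Then rerun both mixtures with WEPP, which fits individual genomes from a full, lineage-labeled RSV-A mutation-annotated tree and only then sums by lineage. It may help less if the tree lacks close relatives of your viruses. If you must keep barcodes, rebuilding them from current genomes or dropping the unreliable sites is a partial fix.

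2. If it splits despite matching its barcode, check that your alignment reference matches the barcode reference, and that the barcodes and Nextclade use the same lineage definitions.

3. If all four come back pure, check the mixture's allele frequencies where the two genomes differ. They should sit near 50%. Equal read totals can hide unequal viral fractions, so remix by mapped, primer-trimmed depth. This could explain 61:39, but hardly the sisters.

If too few reliable sites separate these lineages, report them together as the parent and its descendants. Test either fix on fresh patient pairs, since genomes that you tuned on or that are already in the tree will flatter the result.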